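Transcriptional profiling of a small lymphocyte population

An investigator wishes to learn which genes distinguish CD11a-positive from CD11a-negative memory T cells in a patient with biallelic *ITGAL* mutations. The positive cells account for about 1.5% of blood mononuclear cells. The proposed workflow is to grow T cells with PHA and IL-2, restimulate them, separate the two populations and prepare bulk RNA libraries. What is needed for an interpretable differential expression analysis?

The libraries should come from uncultured cells. Routine expansion yields lines with no detectable surface LFA-1, even from patients with revertants, and so removes the population to be profiled.

Keep freshly isolated cells cold, stain for CD11a, lineage and memory markers, and sort positive and negative memory cells of the same subset into lysis buffer. Use equal cell numbers and a low-input protocol, repeating on independent draws. Sequence *ITGAL* in some positive cells to confirm reversion.

Before designing any follow-up that needs growth, stimulate unsorted, division-dye-labeled cells for five days and stain CD11a afterward. Deficient cells divide normally with CD3/CD28. Revertants appear not to with either that stimulus or PHA, but this has not been examined systematically.

Why would cells with a repaired gene grow worse? Nobody knows. They might be terminally differentiated and become diluted out, or they might be able to divide but be held back by low numbers, handling or the wrong stimulus. Under either explanation, the right choice here is to accept the smaller RNA yield and profile cells directly from blood.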